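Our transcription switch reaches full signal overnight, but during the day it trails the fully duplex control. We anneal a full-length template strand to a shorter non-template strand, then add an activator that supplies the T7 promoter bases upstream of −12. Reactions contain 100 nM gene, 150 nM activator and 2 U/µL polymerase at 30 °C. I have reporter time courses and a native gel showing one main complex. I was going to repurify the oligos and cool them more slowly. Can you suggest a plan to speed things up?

Change the strand layout before spending time on purification. Your activator leaves a nick in the non-template strand at −12, and even a correctly annealed promoter of that kind can take about twice as long to drive a response. Moving the nick to the template strand should bring you near the duplex control. Your overnight signal hides the difference once the reporter saturates.

First, order a single non-template strand carrying the docking arm, complete promoter and transcribed region. Pair it with a shortened template strand that has its 3′ end at −12. Make a new activator that docks stably and provides the rest of the template-side promoter. Your present activator excess is fine.

Next, run the old switch, new switch, intact gene and activator-free controls together, with identical transcripts and one enzyme batch. Record onset delays and half-response times at 1, 2 and 4 U/µL. Expect the old layout to trail throughout that range.

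A template nick has not been shown to be entirely free of cost, so let the intact control tell you how much delay remains.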